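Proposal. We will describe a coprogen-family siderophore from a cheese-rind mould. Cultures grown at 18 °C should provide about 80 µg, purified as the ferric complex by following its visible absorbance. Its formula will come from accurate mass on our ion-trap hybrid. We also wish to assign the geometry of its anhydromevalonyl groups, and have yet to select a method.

Review. With so little material you will probably turn to fragmentation, and so be asking a metal complex to reveal isomerism in its ligand. Complexes can give nearly interchangeable spectra even where the uncomplexed isomers behave very differently. This happens with the same side chains in the ferrichrome family. If your ferric compound behaves likewise, you might accept a match to the wrong isomer, or dismiss MS/MS too early.

For ferrichromes, the answer is to remove the iron. The protonated trans ligand then expels an internal hydroxyornithine (130.074 Da) and keeps all three acyl groups, while the cis ligand mainly loses acyl groups in succession (112.052 Da each). Since the mechanism is unknown and other families are untested, I can't predict that coprogens will do the same.

It is worth testing on a portion. Use excess 8-hydroxyquinoline at 60 °C for 30 minutes, extract five times with chloroform, and desalt the aqueous phase. Confirm a fall of 52.91 Da, then fragment [M+H]⁺ at several energies around 35%. Work near 100,000 resolving power, because losing acyl plus water (130.063 Da) mimics the diagnostic loss. Assign geometry this way only if iron-free cis and trans standards from your own family prove distinguishable, and otherwise budget for enough material for NMR.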